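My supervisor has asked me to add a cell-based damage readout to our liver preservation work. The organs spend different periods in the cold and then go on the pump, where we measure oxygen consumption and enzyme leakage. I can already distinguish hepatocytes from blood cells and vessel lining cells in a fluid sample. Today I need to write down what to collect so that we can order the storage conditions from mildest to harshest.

I should grade injury from the fluid accumulated over the complete recirculation. That means diverting the initial effluent, circulating for three hours every time, and sampling the mixed reservoir ahead of any rinse. Then I express intact hepatocytes as a percentage of all nucleated cells.

The earliest outflow tempts me, but the harshest storage delays the appearance of whole hepatocytes. At that stage it can score far below moderate storage. Since the evidence is slim, I will first confirm that fresh, moderately injured and severely injured groups fall in order on our pump.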